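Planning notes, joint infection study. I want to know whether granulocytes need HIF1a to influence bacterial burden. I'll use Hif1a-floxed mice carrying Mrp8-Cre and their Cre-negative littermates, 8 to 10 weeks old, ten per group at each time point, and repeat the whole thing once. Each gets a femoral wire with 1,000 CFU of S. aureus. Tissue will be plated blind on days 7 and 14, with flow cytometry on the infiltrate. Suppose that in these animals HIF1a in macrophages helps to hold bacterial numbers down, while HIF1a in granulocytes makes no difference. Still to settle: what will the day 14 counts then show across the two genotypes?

I picture a granulocyte maturing in the marrow of a Cre-positive mouse. It switches on Mrp8, deletes Hif1a and arrives at the hypoxic wire without it. By my supposition, that changes nothing about its effect on the bacteria. Its replacements undergo the same deletion, so the knockout persists through day 14.

Then I follow a monocyte into that tissue. Could it have lost Hif1a too? It shares progenitors with granulocytes, but Mrp8-Cre acts mainly after commitment to the granulocyte lineage. Inflammatory monocytes can express Mrp8, so I allow for some deletion, roughly a tenth to a fifth at most in typical settings. To shift the counts appreciably, enough macrophages would have to lose both alleles to weaken the whole population's defence. Most should remain intact, stabilise HIF1a in the wound and work normally, so any shift should be small beside the variation between mice. Checking deletion in sorted macrophages from infected tissue would confirm that.

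I therefore expect similar day 14 counts in Cre-positive mice and their Cre-negative littermates, with persistent infection in both. Macrophage HIF1a restrains the bacteria in both genotypes, so its contribution will not show up as a difference between them.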